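To measure a sugar polymer secreted by diatoms, researchers digest it with specific enzymes and assay the products. Medium that has only been concentrated and desalted can give nothing although the polymer is present, possibly because other polymers inhibit the enzymes. Chromatographic purification makes it detectable.

Parasite PCR on cat faeces can fail in a comparable way. Inhibitors survive automated DNA extraction and conceal infections, while a solvent wash beforehand reduces their effect. Each method can report absence when the sample has merely obstructed the test.

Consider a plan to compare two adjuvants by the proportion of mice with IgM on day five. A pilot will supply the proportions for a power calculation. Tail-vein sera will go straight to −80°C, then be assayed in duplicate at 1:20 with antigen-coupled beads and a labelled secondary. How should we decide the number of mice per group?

The calculation rests on counting weak positives in unpurified material. Wherever other constituents dampen a readout, borderline samples become negatives, and replicates faithfully repeat the error. Serum corresponds to the medium or faecal extract, and its complement to the inhibitor. If a true signal of 600 is reduced fourfold to 150, a cutoff of 200 misclassifies that mouse. Both pilot proportions could approach zero, suggesting a needlessly large experiment.

Settle the assay before the group size. Complement in unheated serum can suppress signals two- to tenfold, and dilution rescues plentiful IgG far better than scarce IgM. The treatment here is inactivation, with no purification needed: heat at 56°C for 30 minutes before diluting 1:20. Set the cutoff at the mean plus three standard deviations of about 25 heated negatives. Since the benefit varies between laboratories, run the pilot both ways, each with its own cutoff, and calculate group sizes from the treatment that better distinguishes weak responders.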